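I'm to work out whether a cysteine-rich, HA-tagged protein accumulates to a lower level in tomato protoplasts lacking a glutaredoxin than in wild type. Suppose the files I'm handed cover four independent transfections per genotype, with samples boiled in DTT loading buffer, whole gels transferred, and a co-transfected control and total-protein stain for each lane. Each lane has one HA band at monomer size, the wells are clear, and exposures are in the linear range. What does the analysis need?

A cysteine-rich protein and a redox mutant make me think of blots where everything runs as oligomer. That matters when I'm comparing degrees of assembly and every non-reduced lane is already at the ceiling, so that different samples can look alike.

Here I'm being asked how much protein there is. The samples are fully reduced, all the signal sits in one monomer band, and nothing is stuck in the wells. Whatever the protein was linked to beforehand, its subunits are now collected in the band I'll measure. That is just what an abundance comparison needs, so ordinary densitometry will do.

I'll draw the same size of box around each HA band and subtract local background. The total-protein stain shows me the loading, and dividing by the co-transfected control accounts for differences in transfection. Then I'll express each mutant value relative to the wild type prepared alongside it, treating each independent transfection as one replicate. I'll report the mutant-to-wild-type abundance ratio with its confidence interval, using the blots as they are.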